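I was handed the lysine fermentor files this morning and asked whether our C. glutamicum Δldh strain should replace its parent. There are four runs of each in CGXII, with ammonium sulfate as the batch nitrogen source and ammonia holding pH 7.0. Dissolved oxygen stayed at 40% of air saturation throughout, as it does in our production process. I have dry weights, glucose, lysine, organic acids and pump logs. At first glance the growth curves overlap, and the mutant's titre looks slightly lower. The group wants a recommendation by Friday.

An ldh deletion with ammonia control and no urea makes me pause. Under oxygen limitation, the parent pours out lactate and draws in ammonia, while the mutant draws much less and may grow only about half as well. In that setting I would try urea before blaming redox balance or discarding the strain.

These cultures stayed at 40% dissolved oxygen, though. Respiration could regenerate NAD+ in both strains, so the parent had no need for heavy lactate fermentation. The overlapping growth curves fit that. There is no lost growth to recover, and I can do the ordinary comparison with the data I have.

First, I will check that inoculum, starting glucose and sampling times were comparable, and look through the logs for equipment faults. Each fermentor run counts as one observation, however many times its samples were assayed.

Second, I will choose one endpoint for all eight runs before looking closely at the titres. I will use actual broth volumes and allow for samples withdrawn when calculating amounts.

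Third, I will work out titre, yield and volumetric productivity for each run. Yield is lysine formed divided by glucose consumed, and productivity is lysine formed per litre per hour. I will list lysine per dry biomass too, although with similar biomass it should tell the same story as titre.

Fourth, I will plot every run and estimate the differences between strains with Welch 95% confidence intervals. Four runs each may not resolve a small gap, and I will say so if the intervals span zero. The organic acids go in the same table.

Finally, I will recommend switching only if the mutant offers a gain that exceeds run-to-run scatter and matters to the process. If it is equal or worse, we keep the parent. I will state that this conclusion applies to our aerobic conditions.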